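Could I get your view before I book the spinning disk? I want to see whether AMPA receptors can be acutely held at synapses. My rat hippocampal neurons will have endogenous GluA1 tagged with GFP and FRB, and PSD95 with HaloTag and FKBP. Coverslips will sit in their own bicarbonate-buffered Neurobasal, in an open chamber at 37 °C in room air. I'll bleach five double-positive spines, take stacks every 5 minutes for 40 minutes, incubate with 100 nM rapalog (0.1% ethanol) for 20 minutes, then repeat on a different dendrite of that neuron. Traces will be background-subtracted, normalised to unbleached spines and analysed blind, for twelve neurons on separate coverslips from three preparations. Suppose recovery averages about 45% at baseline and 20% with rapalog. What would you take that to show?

I'm asking what separates the two measurements besides rapalog. Baseline covers roughly the first 40 minutes out of the incubator, and treatment covers minutes 60 to 100. Using the same neuron cancels differences between cells, but not a change in that cell over time.

Earlier bleaching and vehicle seem modest concerns to me. Five spines hold a small share of the neuron's receptors, the second dendrite is fresh, and nine or so spinning disk stacks are a light exposure. I wouldn't expect that, or 0.1% ethanol, to halve recovery.

The medium worries me much more. Neurobasal relies on about 5% CO₂ to balance its bicarbonate. In a warm, open chamber it will lose CO₂ over tens of minutes, probably reaching roughly pH 8 or above despite its modest HEPES content. Evaporation will raise the osmolality too. Baseline is therefore recorded while conditions are drifting, and rapalog after an hour or more of mounting stress. That is ample to disturb excitability, calcium handling, receptor trafficking and spine health, and could plausibly produce a change as large as 45% to 20%.

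Would normalising to unbleached spines remove it? That corrects shared changes in brightness, including imaging bleach and much of GFP's pH response. It cannot correct slower exchange, because an unbleached spine can stay equally bright whether its receptors turn over or not. All twelve neurons would share the same bias.

I would take the result to show only that recovery was lower in the second session. Anchoring may contribute, but it can't be separated from deterioration. Before booking, I'd arrange humidified 5% CO₂, or an osmolality-matched HEPES imaging solution with evaporation limited, and check pH and osmolality after a 100-minute mock run. I'd then interleave neurons given ethanol alone on the same schedule. If their second recovery stays near baseline while rapalog gives 20%, I'd accept acute retention of GluA1-containing receptors at synapses.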